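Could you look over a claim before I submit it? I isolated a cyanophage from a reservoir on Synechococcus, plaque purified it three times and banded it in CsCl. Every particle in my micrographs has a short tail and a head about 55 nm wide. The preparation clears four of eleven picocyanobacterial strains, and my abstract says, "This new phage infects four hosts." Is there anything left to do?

For now, write "the stock cleared four strains." Two distinct phages with identical morphology can persist through that purification and recur together in single plaques, potentially pooling their hosts. How often this happens is unknown.

Deeply sequence nuclease-treated particles from the assayed stock, assemble all clean reads de novo, and inspect every viral contig. One genome explaining essentially all viral reads supports one phage, within the detection limit. If several appear, test fresh single-plaque lysates by PCR specific to each. Propagate and resequence lysates carrying one marker, or report co-occurring phages if the markers stay together.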